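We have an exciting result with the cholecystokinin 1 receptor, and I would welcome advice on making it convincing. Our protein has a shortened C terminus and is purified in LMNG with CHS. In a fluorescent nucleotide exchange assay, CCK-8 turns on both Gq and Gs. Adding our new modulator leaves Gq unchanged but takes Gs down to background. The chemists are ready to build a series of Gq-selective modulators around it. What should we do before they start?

The usual first move would be to purify another batch, add replicates and include a positive control for Gs. All of that could succeed and still mislead your chemists, because every sample would remain in detergent. Even in LMNG/CHS, a receptor can lose one G protein response with one ligand combination while its other responses look sound. The experiment that matters most is the repeat in lipid, in step 3.

1. Establish a safe temperature. Hold aliquots at a range of temperatures for 30 minutes, measure radioligand binding, and find where half remains. Run your assays well below that point.

2. Complete the detergent panel. Give Gq and Gs no ligand, CCK-8, modulator, and the two together, titrating to confirm saturation. Try 20 nM receptor with 100 nM each of heterotrimer and BODIPY-FL GTPγS, for 10 minutes at 15 °C if step 1 allows.

3. Run that entire panel in bicelles, preferably from the same tube of receptor. Use 12% DMPC:CHAPSO at a ratio of 2.8:1 to begin with. Basal exchange may shift, so compare bicelle responses with ligand-free bicelles, and detergent responses with ligand-free detergent, by Dunnett's test.

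4. Move to cells, reading IP1 for Gq and cAMP for Gs. Include the mixture as well as the single ligands, and put full-length receptor beside your shortened one, because truncation can change the balance between pathways.

5. Make the decision. If the mixture activates Gs in lipid, the loss depends on the environment and is a poor basis for a chemistry program. If Gs stays silent in lipid and cells, ligand-directed selectivity is supported.

Your compound may well be selective, as this caution rests on limited evidence and an unsettled mechanism. Until you have checked, tell the chemists that Gs activation disappears in LMNG/CHS and that the absent bilayer could be the reason.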